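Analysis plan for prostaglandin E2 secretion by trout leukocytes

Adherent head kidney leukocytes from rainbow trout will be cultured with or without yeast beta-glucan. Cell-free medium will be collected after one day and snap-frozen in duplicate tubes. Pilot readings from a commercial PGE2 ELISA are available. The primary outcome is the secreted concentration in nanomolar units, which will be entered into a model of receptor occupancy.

Model inputs will come from isotope-dilution liquid chromatography with tandem mass spectrometry, because ELISA may overestimate PGE2, probably by detecting related cyclooxygenase products. Each milliliter will receive 3 ng PGE2-d4 ahead of extraction, and authentic standards must show PGD2 resolved from PGE2. Analyte-to-label area ratios will be calibrated to nanograms, divided by starting volume, and converted at 2.84 nM per ng/mL. ELISA will indicate only relative prostaglandin output. Evidence for the bias is inconsistent and may not extend to trout, so duplicate tubes will be compared across both assays within each treatment.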